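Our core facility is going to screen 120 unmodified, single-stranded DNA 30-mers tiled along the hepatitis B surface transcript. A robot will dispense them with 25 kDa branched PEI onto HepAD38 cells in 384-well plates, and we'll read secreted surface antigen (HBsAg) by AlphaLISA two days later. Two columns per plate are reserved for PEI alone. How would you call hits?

Every library well pairs branched PEI with a 30-mer, while your reference columns lack DNA. In HepAD38 cells that pairing roughly halves measured HBsAg without any targeting, although neither component does so separately. Your whole library could score.

Dispense with One-step DNA Transfecter or X-tremeGENE 9, which avoid this drop. Fill one reference column with an unmodified, non-targeting single-stranded 30-mer at the library's dose and carrier ratio. Leave the other as carrier alone, and compare the two at 48 hours to check your assay for sequence-independent suppression. Call hits against the non-targeting column.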